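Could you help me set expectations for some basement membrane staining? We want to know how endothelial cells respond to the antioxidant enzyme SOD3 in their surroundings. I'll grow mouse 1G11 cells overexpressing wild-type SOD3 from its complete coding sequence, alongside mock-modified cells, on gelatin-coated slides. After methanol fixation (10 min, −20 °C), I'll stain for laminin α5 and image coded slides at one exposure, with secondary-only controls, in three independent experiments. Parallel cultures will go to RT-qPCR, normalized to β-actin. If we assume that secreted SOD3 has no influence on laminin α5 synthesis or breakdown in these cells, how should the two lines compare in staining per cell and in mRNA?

The antibody responds to accessible laminin α5, and because methanol permeabilises cells, that includes protein in the secretory pathway as well as deposited matrix. Gelatin is collagen-derived and should add essentially no specific signal. Any contribution from serum or nonspecific binding should be shared by both lines. The qPCR responds to Lama5 transcripts relative to β-actin, which has no evident reason to shift here.

One way to get a difference despite the assumption would be for overexpressed SOD3 to accumulate somewhere abnormal and alter laminin expression from inside the cell. However, the complete coding sequence includes the signal peptide, which directs the protein into the endoplasmic reticulum as it is made. Intracellular SOD3 should therefore be mostly enzyme on its way out, or taken back up after binding the cell surface. To matter, it would need to cause substantial secretory stress or reach the cytosol in active form, in amounts that compete with the abundant SOD1 already there. Neither is likely for a wild-type secreted protein in healthy cells.

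Cell density could also imitate an effect, since deposited laminin builds up with time and confluence. A marked difference in growth could shift staining per cell without any direct regulation. Nothing given suggests such a difference, and it would be apparent from the cell counts on slides of the same culture age.

Under the stated assumption, the two lines should look alike. Laminin α5 staining per cell should have a similar pattern and intensity, with an SOD3-to-mock ratio near 1. Normalised mRNA should also give a ratio near 1, corresponding to a ΔΔCt near zero. Differences of roughly 10 to 30% in individual experiments would be ordinary scatter and should show no consistent direction.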